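When you inject a viral label into the cortex through a burr hole in a young minipig and reopen 1–3.5 months later for imaging, lateral injection sites end up under bone while medial sites stay visible. This rests on limited observation, so how often and how far it happens are not established. Spreading injections across the opening risks hiding some, and a hidden site could be mistaken for failed expression.

A pig's skull thickens and remodels much more than a rodent's or a monkey's, but why lateral sites are lost is unsettled. One possible explanation is that the growing skull shifts relative to the brain. Another is that healing bone narrows the hole, covering whichever sites lie nearest a rim.

Placing injections toward the midline side of the opening is a workable precaution, though no safe margin is established. Avoid the sagittal sinus and cortical vessels, and map every site against those vessels.

At reopening, use the map to locate each site before judging expression. If a site lies under bone, extend the hole, resecure the window, and then check fluorescence. If it is exposed, burial does not explain a missing signal. Look instead for an opaque membrane, which sometimes forms beneath the window between 1 and 3.5 months. Remove any such membrane and fit a new window.

Use a window that you can revise and that keeps healing dura from adhering to the cortex. A workable one is a flat, rimless silicone (PDMS) disk extending at least 5–10 mm under the dura and glued to it. To make room for it, tilt the table 30–45 degrees head-up and lower end-tidal CO2 to 33–35 mmHg. A separate polypropylene ring in the hole reduces bone and tissue ingrowth and eases reopening, but don't count on it to prevent burial. Placing a disk risks torn cortical veins and later rebleeding, so confirm that bleeding has stopped before closing the skin over everything.

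Burial is no concern for same-day imaging. It occurs in Yucatan minipigs injected at about five months of age, through roughly 2 cm holes over the rostral gyrus. Whether it affects mature pigs, other breeds or other skull locations is not established, so map the sites whenever you plan to reopen.

For delayed imaging in a young minipig, inject toward the midline side of the opening, and uncover any buried site before deciding that expression failed.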